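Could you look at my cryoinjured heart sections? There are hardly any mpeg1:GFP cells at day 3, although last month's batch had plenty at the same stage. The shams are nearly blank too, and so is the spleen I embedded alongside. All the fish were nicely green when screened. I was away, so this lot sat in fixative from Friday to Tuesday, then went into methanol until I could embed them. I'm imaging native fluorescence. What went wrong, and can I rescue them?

The processing has almost certainly killed the GFP fluorescence. Methanol denatures GFP, and four days in fixative dims it further while raising background. Blank shams and spleen from green fish point the same way. The protein is usually still there, so the chances of rescue with an antibody are good.

1. Rehydrate spare sections in PBS and block for an hour in 5% serum with 0.3% Triton.
2. Apply a polyclonal anti-GFP at about 1:500 overnight at 4°C, then a far-red secondary to avoid the worst autofluorescence.
3. On a parallel slide, first try retrieval in 10 mM citrate, pH 6, at 95°C for 10 to 15 minutes, as long fixation can mask epitopes. Dry the sections well beforehand so they stay on.
4. Include the spleen, a section from last month and a no-primary control. If the spleen lights up, go ahead with the hearts. If only last month's works, extend the retrieval.

Should that fail, try L-plastin staining, bearing in mind that it also labels neutrophils. To compare batches, stain both the same way and compare cell counts rather than brightness.

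Next time, fix in 4% PFA overnight at 4°C, wash, and go through 30% sucrose into OCT. If you're away, have someone move the hearts into PBS with 0.02% azide, where they'll keep for several days in the fridge.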